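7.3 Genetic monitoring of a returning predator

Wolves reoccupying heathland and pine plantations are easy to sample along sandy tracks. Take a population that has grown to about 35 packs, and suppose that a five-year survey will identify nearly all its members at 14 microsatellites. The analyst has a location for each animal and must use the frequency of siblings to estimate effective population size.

First reduce the excess of family members, which biases the estimate downward. Do this only within about one home range, for which 10 to 15 km is the starting distance in wolves. A larger radius looks more thorough, but in such densely sampled populations, extending it from 10 to 25 km cuts the estimate by roughly 40%. Local pruning gives values close to the demographic effective size. For the heathland survey, identify first-degree pairs sampled within 12 km, remove one member of each, and reconstruct sibships from the animals that remain.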